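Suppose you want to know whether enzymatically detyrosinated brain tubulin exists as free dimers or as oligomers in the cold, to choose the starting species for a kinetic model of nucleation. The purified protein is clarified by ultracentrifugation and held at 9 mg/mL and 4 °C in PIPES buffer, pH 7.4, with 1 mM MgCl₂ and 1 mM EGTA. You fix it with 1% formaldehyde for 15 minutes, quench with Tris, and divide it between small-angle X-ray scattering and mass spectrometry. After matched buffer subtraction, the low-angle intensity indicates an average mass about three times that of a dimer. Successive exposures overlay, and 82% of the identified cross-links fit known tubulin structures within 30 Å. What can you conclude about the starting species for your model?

The low-angle intensity reports the weight-average mass of whatever particles were in the beam, and here those had spent 15 minutes in formaldehyde. A threefold mass could mean mostly three-dimer assemblies, or mostly free dimers with a small fraction of large ones. It carries no record of when they joined.

Real cold oligomers are plausible, since tubulin can form curved assemblies and rings with magnesium. But 9 mg/mL is about 90 µM dimer, putting neighbours only some 26 nm apart, and 1% formaldehyde is roughly 330 mM. Dimers collide constantly under those conditions, and fixation can accumulate brief contacts into permanent particles. Cold slows that chemistry without stopping it. A solution of free dimers could therefore give your result.

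The other sources of extra intensity worry me less. Ultracentrifugation should have removed large existing aggregates, though it came before the fixative. Matched subtraction accounts for the Tris and formaldehyde background, and a threefold concentration error is unlikely. Repulsion between these negatively charged particles would tend to lower the apparent mass. Overlaying exposures argue against beam damage, but anything made on the bench was already there in the first frame.

The 82% agreement sounds like independent support, yet it comes from the same fixed material. Links within a monomer or dimer will fit known structures whether or not that dimer has been joined to others, and peptide identities generally can't tell you which copy of tubulin each end came from. Even links across a genuine assembly interface could be trapped transient contacts. So the figure supports a broadly preserved fold, and the remaining 18% doesn't establish aggregation either.

I would conclude only that the fixed sample contains larger species, and leave the model's starting state unassigned until you have run SAXS on unfixed protein in the same buffer at 4 °C. Do that as a short dilution series beginning at 9 mg/mL, so that reversible association shows up, and base the model on the behaviour at your working concentration. I'm very sure the present data can't decide this, and I suspect, with much less certainty, that fixation created much of the extra mass.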